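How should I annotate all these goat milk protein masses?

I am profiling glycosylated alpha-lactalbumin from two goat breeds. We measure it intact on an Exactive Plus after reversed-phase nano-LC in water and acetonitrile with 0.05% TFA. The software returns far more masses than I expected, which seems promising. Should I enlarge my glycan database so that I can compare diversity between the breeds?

You would probably overcount glycoforms, because bound TFA creates extra peaks at multiples of 113.993 Da. Check those spacings, then rerun with All Ion Fragmentation at 10 eV. The collision cell can remove most adducts even where 100 V of in-source CID fails. If separation allows, also swap all TFA for 0.05% difluoroacetic acid, since partial replacement leaves adducts. This has little validation across proteins, so compare runs with and without activation, looking for smaller satellites without extra sialic acid loss (291.095 Da).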